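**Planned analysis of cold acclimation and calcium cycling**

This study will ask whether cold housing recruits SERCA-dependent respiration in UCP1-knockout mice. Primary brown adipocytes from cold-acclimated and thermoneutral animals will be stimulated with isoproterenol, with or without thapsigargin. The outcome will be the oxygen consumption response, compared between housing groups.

Each well will be read at rest, for an hour after thapsigargin or vehicle injection, and after isoproterenol. We will report the peak minus each of the two baselines. Thapsigargin increases resting respiration in primary UCP1-knockout brown adipocytes while sparing the peak, so using only the later baseline produces apparent inhibition. Cold acclimation might alter that shift, so both groups will be checked. Neither subtraction settles dependence. We will claim recruitment only if verified SERCA2 knockdown and calcium chelation, considered together, show a greater loss of response in the cold-acclimated group.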